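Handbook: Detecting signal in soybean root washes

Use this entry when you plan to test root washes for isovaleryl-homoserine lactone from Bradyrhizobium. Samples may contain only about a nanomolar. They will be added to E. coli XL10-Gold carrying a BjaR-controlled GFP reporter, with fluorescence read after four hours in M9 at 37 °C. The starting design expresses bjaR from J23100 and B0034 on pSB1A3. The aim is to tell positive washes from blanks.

1. Put the weak ribosome-binding site B0033 in front of bjaR in place of B0034, retaining ATG. Strong translation looks like a safeguard, but plentiful BjaR turns on GFP in blanks and holds induction to three- or fourfold. The exchange gives roughly a tenth of the background and four times the induced signal.

2. Leave GFP's own translation alone, since only the activator needs reducing.

3. Introduce S107R into BjaR. Weaker translation raises the half-maximal concentration (EC50) about fourfold, which matters for dilute washes. S107R lowers it about sixfold, to below 1 nM, without otherwise altering the response.

4. Record fluorescence and optical density with no inducer, the expected sample concentration and a saturating dose. Run the starting design, a bjaR knockout and reporter-free cells alongside. Reporter-free cells define autofluorescence, and anything above that in the knockout needs a separate repair, for example to the reporter promoter.

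5. Prepare standards in signal-free root wash to account for the sample material, and score the washes against them using the B0033 S107R strain.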